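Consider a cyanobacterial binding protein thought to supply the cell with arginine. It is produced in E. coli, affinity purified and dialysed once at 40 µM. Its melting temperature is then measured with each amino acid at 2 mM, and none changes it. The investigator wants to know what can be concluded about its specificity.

Suppose the protein captured host arginine. From KD = [empty protein][free ligand]/[complex], the ligand fraction free to leave during dialysis is KD/(KD + [empty protein]). Assuming a KD of 0.2 µM and 20 µM empty protein, removal slows about a hundredfold.

Therefore, dialyse against four strongly agitated buffer changes and retest the same amino acids before concluding anything. Although theory predicts stabilisation even without stripping, a true ligand's shift can go from nothing to around 10 °C. Evidence for retention is indirect, but mass spectrometry can check it.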